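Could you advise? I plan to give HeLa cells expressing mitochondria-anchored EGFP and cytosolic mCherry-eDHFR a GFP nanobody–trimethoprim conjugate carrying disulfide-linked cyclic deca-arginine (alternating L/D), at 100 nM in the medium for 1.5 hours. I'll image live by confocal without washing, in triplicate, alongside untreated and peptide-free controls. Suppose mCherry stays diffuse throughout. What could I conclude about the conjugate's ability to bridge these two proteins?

To move mCherry, the conjugate must reach the cytosol in sufficient quantity and then bind both proteins. Diffuse mCherry could reflect failure at either step, so the question is whether delivery can be assumed here.

At 100 nM, it can't. Cyclic arginine peptides can carry small proteins directly across the plasma membrane, but this generally needs micromolar concentrations, often roughly 10 µM or more. You are about a hundredfold below that, where uptake is mainly endocytic and little cargo escapes from endosomes in 1.5 hours. Cyclisation and D-residues help with uptake and stability, but are unlikely to close that gap. Each conjugate also recruits only one mCherry-eDHFR, and overexpressed proteins are often at roughly micromolar levels, so a trace in the cytosol would leave nearly all the red signal diffuse. Your untreated and peptide-free controls would look identical whether delivery or binding had failed.

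I'd titrate from about 1 to 25 µM, watching cell health, and use a dye on the nanobody to distinguish endosomal puncta from mitochondrial labelling. Test bridging independently with a pull-down of the two purified proteins, or by microinjecting or electroporating the conjugate. Excess free trimethoprim should abolish any real recruitment.

From the present design, you could conclude only that 100 nM in the medium gives no detectable recruitment in 1.5 hours. Too little cytosolic delivery is the likeliest reason, and the conjugate's ability to bridge the proteins remains untested.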